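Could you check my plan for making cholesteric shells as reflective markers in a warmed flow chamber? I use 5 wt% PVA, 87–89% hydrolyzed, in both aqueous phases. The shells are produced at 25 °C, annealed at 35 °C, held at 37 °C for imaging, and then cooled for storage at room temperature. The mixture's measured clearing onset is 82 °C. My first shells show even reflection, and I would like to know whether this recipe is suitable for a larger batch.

Your recipe is suitable, so keep the PVA you have. That grade becomes a liability when shells are heated into the isotropic phase and then cooled, because they can burst within seconds as cholesteric order returns. Such programs call for at least 98% hydrolysis. Your warmest step is 37 °C, which is 45 K below the clearing onset, so your shells never make that transition.

Prepare both aqueous phases at 5 wt% as before. The partially hydrolyzed grade is more surface-active and works well for shells that remain cholesteric, so there is no reason to replace it. Produce the batch at 25 °C and anneal at 35 °C until the reflection is uniform. Then load the chamber, image, and cool for storage as planned.

You should also expect anchoring to remain tangential. With this PVA, it starts turning toward normal only within a few kelvin of clearing, far above your working range. Inspect an aliquot for intact shells and even color, as you would for any new batch, and carry on.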